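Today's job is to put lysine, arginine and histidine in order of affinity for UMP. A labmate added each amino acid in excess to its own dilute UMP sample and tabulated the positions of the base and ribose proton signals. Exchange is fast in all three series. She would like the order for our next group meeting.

Base and ribose protons might tell different stories, so no single peak should decide this. I will fit each to Δδ = Δδmax·L/(Kd + L), L being the amino acid concentration, and distrust extremes from small or barely curved responses. Then I will rank by one common Kd fitted per titration, quoting the range across protons. Large, plateauing shifts that conflict get their own apparent constants instead. I will claim only those orderings that persist with each proton excluded in turn. Since pooling lacks validation for such pairs, anything important needs another technique.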